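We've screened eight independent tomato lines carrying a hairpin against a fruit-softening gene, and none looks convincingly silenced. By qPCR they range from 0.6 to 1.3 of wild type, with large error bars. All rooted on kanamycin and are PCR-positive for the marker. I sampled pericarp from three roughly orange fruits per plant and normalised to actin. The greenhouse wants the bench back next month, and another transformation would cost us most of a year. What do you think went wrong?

My best bet is that the sampling is hiding any silencing, so keep the lines. Softening genes can change many-fold within days, roughly orange covers several days, and actin can drift during ripening.

Tag fruit at breaker and harvest at a fixed interval near your gene's peak, often three to seven days later. Take five or six per line, with wild type alongside, and freeze equatorial pericarp. Normalise to two references such as CAC and SAND. Check that your target primers lie outside the hairpin fragment, because transgene RNA can otherwise mask knockdown.

This week, rerun your existing cDNA with those primers and references, plus a ripening marker such as E8. If the target tracks E8, staging explains the scatter, and lines below that trend are your candidates. If only changing the target primers reveals knockdown, you were detecting the hairpin.

The other possibility is a missing or inactive hairpin, since kanamycin resistance only vouches for the marker. Check both arms by PCR, test expression in fruit, and sequence the original plasmid.

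Before losing the bench, root cuttings and save seed from every line, and measure firmness on the staged fruit. If none is silenced, virus-induced silencing can test the gene within a couple of months, and I would use CRISPR for any new transformation.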